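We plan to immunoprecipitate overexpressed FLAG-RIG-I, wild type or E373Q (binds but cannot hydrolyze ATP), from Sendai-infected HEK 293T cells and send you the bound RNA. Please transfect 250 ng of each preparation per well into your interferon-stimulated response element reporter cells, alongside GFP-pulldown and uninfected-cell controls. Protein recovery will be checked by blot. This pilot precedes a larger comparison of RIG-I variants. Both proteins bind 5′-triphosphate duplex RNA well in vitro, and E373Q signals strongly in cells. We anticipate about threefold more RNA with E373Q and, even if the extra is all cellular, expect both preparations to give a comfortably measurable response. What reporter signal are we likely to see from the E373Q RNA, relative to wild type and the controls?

Let's start with the arithmetic. You're loading equal masses, so if E373Q captures as much viral RNA as wild type and three times as much total RNA, each well gets a third as much agonist. That should still be measurable. But it assumes the cellular RNA comes on top of an unchanged viral load, so is that likely?

Both proteins bind triphosphate duplexes in vitro, but that doesn't test their choice amid a huge excess of host RNA. ATP hydrolysis helps RIG-I let go of the wrong duplexes. E373Q should stay stuck on abundant ones, such as exposed ribosomal RNA helices, and it can load with them as soon as it's made, before much Sendai RNA appears. So host RNA could replace viral RNA as well as dilute it, and one third is no longer a floor. Overexpression might leave some protein free, but there are millions of ribosomes per cell to occupy it. Any antiviral state the mutant triggers could cut the viral supply further, and the blot would reveal neither effect.

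Doesn't its strong signaling argue for a potent cargo, though? That signaling can come from the mutant staying active on ordinary self RNA. Once we strip away the protein, the RNA meets the reporter cells' normal RIG-I, which should reject it. Mature 18S and 28S RNAs lack the triphosphate duplex ends it needs, so I can't count on the extra material to contribute.

Wild type from infected cells, meanwhile, can keep sampling and should enrich Sendai ligands, giving a clear response.

Some viral RNA may still come down with the mutant, but I'd expect the E373Q signal to be far below wild type, lower than threefold dilution predicts, and probably at or near the GFP and uninfected controls.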